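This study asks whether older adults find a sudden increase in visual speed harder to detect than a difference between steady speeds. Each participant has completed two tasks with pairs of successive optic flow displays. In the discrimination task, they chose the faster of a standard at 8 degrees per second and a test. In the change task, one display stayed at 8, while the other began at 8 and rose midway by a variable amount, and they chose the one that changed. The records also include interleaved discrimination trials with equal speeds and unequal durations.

We will use the full step as the change threshold. That choice inflates thresholds when a step runs from below the constant comparison speed to above it, because the intervals' final speeds then differ by only part of the step. Here the changing display begins at the comparison speed. The full step and the difference between final speeds are identical, as are the starting speed and the standard, so conventional scoring applies.

1. For each participant, we will fit change accuracy against s = v_end − 8 and discrimination accuracy against Δ = v_test − 8. Both fits will use the same psychometric function, with chance fixed at 50% and speeds in degrees per second.

2. We will read both thresholds at 75% correct and flag any that fall outside the tested range.

3. We will plot the Weber fractions s/8 and Δ/8 on one axis, joining each participant's points. Neither will be halved.

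4. We will average log(s/Δ) across participants, calculate a 95% confidence interval, and convert the mean and limits back to ratios.

5. We will interpret an interval wholly above 1 as showing that participants need a larger speed difference in the change task. An interval containing 1 will be reported with the range of differences it allows, without a claim of equality.

6. On the equal-speed trials, we will count how often the longer display was called faster and apply a two-sided binomial test against 50%. A preference for it would suggest use of distance travelled, while a preference against it would suggest use of duration. Either would qualify our reading of the discrimination threshold.

The ratio will describe performance without establishing a strategy. Participants could still succeed by comparing final speeds, so isolating perception of the increase itself would require a follow-up with base speeds varied widely between intervals.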